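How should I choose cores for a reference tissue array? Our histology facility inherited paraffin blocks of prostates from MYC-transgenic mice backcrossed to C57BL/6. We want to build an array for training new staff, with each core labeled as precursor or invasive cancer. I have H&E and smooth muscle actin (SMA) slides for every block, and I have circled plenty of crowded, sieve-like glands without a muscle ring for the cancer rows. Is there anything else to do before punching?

Best answer: People commonly call a gland invasive once its muscle ring is gone, but that would put precursors in your cancer rows. In MYC-driven mouse prostate, muscle disappears before basal cells do. Your sieve-like glands may be cribriform prostatic intraepithelial neoplasia (PIN), which often has almost no SMA while still in situ.

1. Cut adjacent sections for H&E, SMA, and keratin 5 or p63. Confirm that basal cells stain in benign glands. Luminal keratins won't help, since PIN and carcinoma both express them.
2. Find suspect borders on SMA, then search those borders for flattened basal cells. They can be sparse, so confirm any absence on another level.
3. Label a gland PIN if its atypical columnar cells keep their polarity, an open lumen, and a largely intact basal layer.
4. Label it cribriform PIN if multilayered cells lose polarity and bridge the lumen, but some basal cells remain and nothing enters stroma.
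5. Label small buds or nests entering stroma through SMA-free regions as apparent microinvasion. Note whether basal cells remain, and give these cores their own row.
6. Reserve unequivocal carcinoma for glands that both infiltrate stroma or fat and completely lack basal cells.

Look for early invasion at the edges of cribriform lesions, where it arises. Its nuclei are less atypical than those of PIN, so hunting for huge nucleoli can lead you past it. Nearby lymphocytes are supportive but not proof. Don't demand Nkx3.1 loss or stronger MYC staining either, since both can move the opposite way.

These criteria are descriptive and come from FVB mice, with no validated size cutoffs, so revalidate them in your strain. Score a few blocks with and without basal stains to estimate your overcalling, then fix your rules before choosing the remaining cores.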